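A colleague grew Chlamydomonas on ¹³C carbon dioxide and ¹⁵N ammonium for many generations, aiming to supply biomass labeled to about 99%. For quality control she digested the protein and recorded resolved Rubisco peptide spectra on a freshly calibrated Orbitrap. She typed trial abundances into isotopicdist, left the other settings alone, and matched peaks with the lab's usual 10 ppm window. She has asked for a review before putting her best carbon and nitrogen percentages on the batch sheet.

The abundances were the only settings she changed. Used that way near full labeling, isotopicdist can put peptide peaks upward of 5 ppm from their true positions, making it less accurate than her Orbitrap. Her wide window could conceal this. It also discards the 6.3 mDa difference between isotope shifts that distinguishes carbon from nitrogen, so her percentages are not yet supported.

She should recalculate with emass, a direct centroid calculator. Since the software error is not well characterized, she should test both programs at 100% labeling. The target is the unlabeled monoisotopic mass plus 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen, met to well under 1 ppm.

Next she should scan both enrichments for large, intense peptides, finishing with steps of 0.1 percentage point. With each pattern's tallest peak set to 100, she should match within 1 ppm, count missing observed peaks as zero and minimize the root-mean-square error. A compact minimum inside the grid, below about 10, would justify the batch sheet.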